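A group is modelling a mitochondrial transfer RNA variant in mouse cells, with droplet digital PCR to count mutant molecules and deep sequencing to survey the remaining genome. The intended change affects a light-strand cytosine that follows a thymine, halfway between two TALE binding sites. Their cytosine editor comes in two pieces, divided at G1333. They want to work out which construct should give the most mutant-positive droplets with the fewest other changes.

Mutant droplets require deamination of one particular strand. The anchored halves probably reassemble facing one way, so swapping them changes the favoured strand, and arbitrary assignment risks poor editing. Empirically, that strand is the one recognized by the G1333-N TALE. Therefore, put G1333-N on the light-strand TALE and G1333-C on the heavy-strand TALE. Evidence is limited, so test the reciprocal.

Abundant editor also deaminates elsewhere. It follows that reducing expression, through a 3′ hammerhead ribozyme, T2A linkage or both, can bring those changes near background. Recount mutant droplets afterwards.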